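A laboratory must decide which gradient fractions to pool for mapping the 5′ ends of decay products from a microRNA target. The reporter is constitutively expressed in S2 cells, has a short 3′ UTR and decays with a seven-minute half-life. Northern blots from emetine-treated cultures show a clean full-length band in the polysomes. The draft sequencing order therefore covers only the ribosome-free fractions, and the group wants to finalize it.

That order could discard the very fragments being sought, because a clean band does not exclude decay on ribosomes.

Suppose transcripts are made at rate s, stay full length for an average time T and survive as fragments for an average time d. At steady state, the pools are sT and sd, so their ratio is d/T. Fast digestion makes this small, and loading more RNA cannot change it.

Now set s to zero. Full-length RNA falls roughly as 2^(−t/7), with t in minutes, while transcripts already heading into decay keep supplying fragments. Their share rises as total signal falls. Seven minutes leaves half the intact RNA, whereas 28 leaves about 6%.

Therefore, give 5 µg/mL actinomycin D for seven minutes, add 100 µg/mL emetine to hold the ribosomes, and harvest ten minutes later. Evidence for the gain is only qualitative, so compare a shorter interval and emetine alone. Repeat the blots, and include in the order any polysome fractions containing shortened RNA detected by a 3′ coding probe but not a 5′ one.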